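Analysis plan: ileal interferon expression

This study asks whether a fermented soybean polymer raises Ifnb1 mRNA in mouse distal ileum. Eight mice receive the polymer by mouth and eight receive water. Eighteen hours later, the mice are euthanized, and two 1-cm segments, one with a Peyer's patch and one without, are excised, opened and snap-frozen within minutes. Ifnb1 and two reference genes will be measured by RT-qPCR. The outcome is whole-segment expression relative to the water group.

Each frozen segment will be extracted whole. Extracting only the segment can mislead when ileum has been cultured for hours, because villi fall into the medium and may take the detectable response with them. They then have to be recovered as their own RNA sample. Here the 18 hours pass in the living animal, and the tissue is frozen with its villi attached. There is no culture medium to recover, so the standard workflow applies.

1. Samples will be coded and distributed across extraction batches so that both groups appear in every batch.
2. Each segment will be homogenized in lysis buffer without prior thawing. RNA will be treated with DNase and checked for yield and integrity, using acceptance limits set before decoding.
3. Equal amounts of RNA will be reverse transcribed and assayed in duplicate. Controls lacking template or reverse transcriptase will be included. The latter matter because Ifnb1 has no introns, so genomic DNA can mimic its transcript.
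4. We will confirm that amplification efficiencies are close to 100% and that the reference genes are stable between groups. Samples below the quantification limit will be reported as such.
5. Duplicates will be averaged, and ΔCq will be calculated as the Ifnb1 Cq minus the mean reference Cq.
6. Segments with and without patches will be analyzed separately because their cell composition differs. For each type, ΔCq will be compared between groups by Welch's t-test, with the mouse as the unit and Holm correction for the two tests.
7. Fold change will be reported as 2^−(mean polymer ΔCq − mean water ΔCq), with a 95% confidence interval transformed from the ΔCq scale.

An estimate near one with a narrow interval will be read as little or no change in whole-segment expression at this dose and time. A wide interval spanning one will be reported as inconclusive.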